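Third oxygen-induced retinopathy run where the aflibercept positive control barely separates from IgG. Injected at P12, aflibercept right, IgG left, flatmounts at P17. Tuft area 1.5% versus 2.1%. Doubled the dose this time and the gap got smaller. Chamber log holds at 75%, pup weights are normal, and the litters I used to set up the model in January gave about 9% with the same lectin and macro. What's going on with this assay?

Most likely aflibercept is reaching the left eye through the circulation and treating your control. Both eyes are far below your January 9%, and a gap that shrinks with more drug is what crossover predicts. An intravitreal dose is a substantial systemic dose in a pup of about 6 g, and the Fc portion keeps it circulating.

There are three possibilities worth separating, and one run can do it. Within each of two or three litters, assign pups to no injection, IgG in one eye with the other untouched, or your current aflibercept and IgG pairing.

1. If it's crossover, IgG eyes will be near 9% in pups that received no aflibercept and near 2% in those that did. The fix is to put treatments and controls in separate littermates.

2. If the injection itself is suppressing tufts, IgG eyes will be well below their untouched fellows even without aflibercept in the animal. Puncture alone can reduce neovascularisation, so use 0.5 µL through a glass pipette or a 33 gauge or finer needle, and avoid the lens. Check that the IgG is azide-free and low in endotoxin, and compare it with PBS if suppression persists.

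3. If the model has drifted, uninjected pups will be low too. Your log and weights make this less likely, but you would then verify the oxygen with an independent meter, confirm central vaso-obliteration at P12, and check for a change of substrain or supplier.

Meanwhile, compare the IgG eyes across your three existing runs. If they were lowest at the doubled dose, that already supports crossover.

For future runs, go back to the original dose or lower, randomise pups within litters, and analyse by pup with litter as a block. Do the same for test compounds, which may also cross over. Your aflibercept is probably working well, since 1.5% against a true control of 9% would be over 80% suppression.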